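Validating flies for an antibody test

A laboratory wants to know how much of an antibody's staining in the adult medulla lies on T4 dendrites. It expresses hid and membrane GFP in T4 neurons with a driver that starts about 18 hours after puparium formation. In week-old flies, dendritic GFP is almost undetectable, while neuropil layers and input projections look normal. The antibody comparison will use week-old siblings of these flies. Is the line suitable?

Ablation was checked at the same age at which the cells need to be absent. The adult images therefore answer the relevant question, and the line is suitable.

Adult validation becomes misleading when an experiment concerns an earlier event, such as pupal dendrite growth. Removal by Hid can take days, with perhaps half the membrane signal left two days after onset. Drivers for such work must be chosen by loss during that event. Here, death and clearance have had more than a week, and the GFP images show that little membrane remains. A pupal time course or an earlier driver would not change the decision.

Proceed with ablated and control adults of the same age, stained and imaged together. At matched region and depth, calculate R = mean GFP / mean neuropil counterstain, and report ablation as 1 − mean R(ablated) / mean R(control). Then compare antibody staining in that layer. A decrease is consistent with antigen on T4 dendrites, while persistent staining points to other cells or background.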